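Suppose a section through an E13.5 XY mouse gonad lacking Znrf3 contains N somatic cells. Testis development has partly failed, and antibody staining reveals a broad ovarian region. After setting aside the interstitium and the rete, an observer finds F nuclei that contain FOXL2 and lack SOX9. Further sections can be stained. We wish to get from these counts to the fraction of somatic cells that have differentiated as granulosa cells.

Every cell with that staining pattern contributes, whatever its identity. Thus F = G + S + U, where G counts granulosa cells, S supporting-like cells and U uncommitted precursors that stain this way. F/N approximates the granulosa fraction only if S + U is small.

In this mutant, however, supporting-like cells expand and become feminised while granulosa cells stay relatively scarce. They also appear to spread beyond the rete, so the anatomical exclusions cannot be assumed to remove S.

Since supporting-like cells express Pax8, co-stain for it and count P, the PAX8-positive cells within F. The candidate percentage is 100 × (F − P)/N.

If staining detects a fraction d of S, then (1 − d)S remains among the candidates. Foxl2-rich supporting-like cells have the least Pax8, so a bright cutoff makes d small. Set the threshold from negative-control background instead.

Even then, d is unknown, U may remain, and P can include other cell types. The gap P/N therefore expresses ambiguity without bracketing the truth. No known marker resolves these terms cleanly, so this unvalidated estimate is provisional. Actual proportions require clustering single-cell transcriptomes from individual gonads with XX and XY controls matched for stage and strain.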